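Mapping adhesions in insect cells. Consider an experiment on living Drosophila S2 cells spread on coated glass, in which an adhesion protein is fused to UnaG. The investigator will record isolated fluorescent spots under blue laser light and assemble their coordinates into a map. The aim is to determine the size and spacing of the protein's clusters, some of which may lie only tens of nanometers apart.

Resolving close clusters requires many photons per molecule, and the customary aerated medium limits them. UnaG loses fluorescence chiefly when its bilirubin is photo-oxidized, and regains it by binding more. The sample should therefore receive both an oxygen scavenger and bilirubin. Blinking is preserved, the off-rate of isolated protein falls to about one fifth, and molecules in fixed cells become brighter. The corresponding live-cell gains remain unquantified.

A working mammalian formulation consists of phenol-red-free, high-glucose DMEM, 75 mM HEPES (pH 8), 2% w/v glucose, 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin. It is used with 488-nm light at about 300 W/cm². Under these conditions, Cos7 cells survive for over 3 hours after as long as 15 minutes of illumination.

Neither that protection nor tolerance of the formulation can be assumed for insect cells. Their movement, shape and viability should be followed after the intended exposure, with unilluminated controls in the imaging and culture media. Where the cells tolerate it, the scavenger with bilirubin is the medium of choice.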